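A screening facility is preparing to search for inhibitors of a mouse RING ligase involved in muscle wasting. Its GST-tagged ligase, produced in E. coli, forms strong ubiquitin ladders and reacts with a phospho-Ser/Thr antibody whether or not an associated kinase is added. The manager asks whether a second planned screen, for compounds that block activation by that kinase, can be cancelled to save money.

The telling detail is that bacterially made ligase reacts with the antibody before it has met the kinase.

Question 1. Why does this make cancellation premature?

Answer. Ser/Thr kinases in E. coli may have phosphorylated the ligase, which needs no kinase domain of its own for that to happen. If those phosphates already support activity, a true activator will seem to do nothing, and the facility could discard a useful target. Such host activation is thinly documented, so it must be tested in this preparation.

Question 2. What experiment should precede the decision?

Answer. Compare the original protein with stripped and rephosphorylated versions. Begin by dialyzing against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, adding salt if solubility demands it, and set some aside. Digest with lambda phosphatase in its buffer plus 1 mM MnCl₂ at 30°C for two hours, raising the dose until the signal levels off. Take a phosphatase-free mock through everything. Repurify without heat or EDTA.

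Next, incubate stripped ligase with the kinase, or its dead mutant, at 30°C for one hour in 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂ or the kinase's favored metal. Blot all samples and divide the ligase's phospho-signal by its GST signal. Measure ladders from equal amounts, ruling out ubiquitination of the kinase itself.

Question 3. How should the outcome guide spending?

Answer. If stripping lowers both readings relative to the mock and active kinase restores them, the second screen is justified and should use stripped ligase. If verified stripping leaves activity intact and kinase adds nothing, this assay offers no activation to block. A persistent band settles nothing, since binding may be nonspecific or sites buried. Claiming a strict requirement would take mass spectrometry and mutagenesis, and relevance to muscle needs testing in vivo.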